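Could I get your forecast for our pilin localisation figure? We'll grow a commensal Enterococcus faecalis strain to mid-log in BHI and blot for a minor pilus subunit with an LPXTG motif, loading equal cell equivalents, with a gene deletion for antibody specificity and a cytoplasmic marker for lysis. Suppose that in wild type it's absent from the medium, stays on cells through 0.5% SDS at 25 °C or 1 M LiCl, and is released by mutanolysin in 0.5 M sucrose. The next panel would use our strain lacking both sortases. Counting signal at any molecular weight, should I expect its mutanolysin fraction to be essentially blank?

Your wild-type pattern would fit a subunit built into pili and attached to peptidoglycan. Removing both sortases should prevent polymerisation and wall attachment, so the high molecular weight ladder ought to disappear. A blank lane asks for more, though, because the subunit is still made and exported, and you are counting monomer too.

Without cleavage at LPXTG, it keeps its hydrophobic segment and charged tail, which hold it in the membrane with the folded portion projecting into the wall. Ideally it would all pellet with the protoplasts in sucrose. In practice, wall digestion can shed membrane fragments that stay in the supernatant, and clipping near the anchor during incubation can free soluble protein. Any subunit lodged between membrane and wall is released as well. Your cytoplasmic marker could look clean throughout, since none of this requires protoplasts to burst.

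The washes do not exclude those routes. They describe the wild-type protein, which is in a different form, and neither proves covalent attachment anyway. LiCl does not extract membrane anchors, while mild SDS at room temperature can leave protein trapped behind an intact Gram-positive wall.

Could the mutant dispose of the subunit before you harvest? Some may escape into the medium, and surface proteases such as HtrA may degrade some. However, folded pilins tend to be stable, and mid-log cells keep replenishing them, so complete clearance seems unlikely. Detection also favours a visible remnant, because signal formerly spread over a poorly transferring ladder now collects in one band that transfers well.

I would expect the mutanolysin fraction to lose its ladder but retain a detectable band near monomer size, possibly with smaller fragments. I am very confident about the ladder and moderately confident about the band, whose strength will depend on your digestion and spin. Run the mutant's protoplast pellet and medium beside it at equal cell equivalents, and probe for a membrane protein, so that residual signal is not mistaken for sortase-independent anchoring.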